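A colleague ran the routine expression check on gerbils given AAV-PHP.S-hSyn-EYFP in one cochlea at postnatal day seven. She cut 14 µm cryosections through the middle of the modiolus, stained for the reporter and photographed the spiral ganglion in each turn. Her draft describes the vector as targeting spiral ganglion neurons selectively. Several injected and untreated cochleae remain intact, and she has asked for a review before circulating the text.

Images like these arise when the blade passes across the inner hair cell row, leaving many neurons but only a few hair cells in each section. They document neuronal expression well and test selectivity poorly. The promoter cannot fill that gap, because hSyn in AAV-PHP.S can drive expression in most inner hair cells of gerbils injected as pups.

She should decalcify the remaining ears and vibratome them at 220 µm, perpendicular to the modiolus, so that each turn supplies a hair cell row with its own neurons. After staining with anti-GFP, anti-calretinin for hair cells and anti-parvalbumin for neurons, she should clear the tissue and count both populations confocally. Hair cells brighter than the mean plus two standard deviations of non-neural background are positive. Dividing positive density by both total and untreated density will show whether cell loss inflates the apparent success.

Support for this expectation covers few animals and one titre, so her own rows should determine the wording. For now, “selectively” should come out.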